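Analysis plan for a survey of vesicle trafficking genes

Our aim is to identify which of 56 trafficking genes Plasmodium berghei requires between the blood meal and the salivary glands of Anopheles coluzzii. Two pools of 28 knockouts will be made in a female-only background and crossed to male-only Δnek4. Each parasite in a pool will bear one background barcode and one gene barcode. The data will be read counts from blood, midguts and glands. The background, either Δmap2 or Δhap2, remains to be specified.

Background. We will use Δhap2. In this cross in A. coluzzii, the Δmap2 barcode falls short of its expected 50% of reads and differs widely among oocyst and sporozoite samples. Because it stays constant in mouse blood, acceptance of any donor will rest on mosquito samples.

Crosses. Every mutant will start at no less than 1% of its pool, and mouse passages will be few. Pool blood and Δnek4 blood, at the same parasitemia of 6–8%, will be combined 2:1 to infect mice. Four replicates of 30–50 mosquitoes will feed when those mice reach 3–4%.

Pilot. One pool will go first. We will sample drug-selected blood 5–8 days after transfection, midguts on day 12 after feeding and glands on day 21. For each stage and replicate we will compute:

Donor share = background barcode reads / all barcode reads.

We will also count oocysts in a few midguts, as the share cannot register equal losses of both barcodes. The full study requires plentiful oocysts and shares near 50% throughout.

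Gene results. We will compare each gene barcode's relative abundance in mosquitoes with its abundance in blood. Consistent depletion will mark a candidate. Other genes will be reported as having no detected defect.

A coauthor asks, "How much can we trust Δhap2, and what is our fallback if it lets us down?"

Its barcode appears to avoid the decline, and the screen picks up several known transmission defects that pools made in wild-type parasites overlook. It cannot expose genes rescued after fertilization by the intact paternal copy, so we will never infer that a gene is dispensable. It must also pass the pilot in our hands. If oocysts are few, we will improve the infection and repeat the PCR, moving to another clone or donor should that fail. If oocysts are numerous and the share is low or unsteady, we will change donor and repeat the pilot. The second pool goes ahead as soon as a pilot passes.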